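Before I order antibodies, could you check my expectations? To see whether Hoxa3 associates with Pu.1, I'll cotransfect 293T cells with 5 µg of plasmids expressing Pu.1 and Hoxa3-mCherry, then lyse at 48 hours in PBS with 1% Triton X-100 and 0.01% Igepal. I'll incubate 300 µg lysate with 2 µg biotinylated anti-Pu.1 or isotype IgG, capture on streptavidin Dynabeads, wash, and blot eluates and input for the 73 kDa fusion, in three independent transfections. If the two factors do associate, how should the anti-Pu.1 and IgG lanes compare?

Following the fusion protein through, I picture it accumulating in the nucleus alongside Pu.1 for two days, then being released into detergent at physiological salt. Some stays with the chromatin, and some complexes separate during dilution and washing. With both partners overexpressed and conditions this mild, though, a reasonably stable complex should reach the eluate.

Could mCherry be doing the binding? General stickiness to beads or immunoglobulin would show in the IgG lane too. To mislead, the tag would need a selective affinity for Pu.1 or its antibody that survives washing. That is unlikely for a soluble, monomeric fluorescent protein, and an mCherry-only transfection would confirm it.

The fusion also shares the beads with endogenous biotinylated carboxylases, some running near 75 kDa. These would appear in both lanes with streptavidin detection, but an anti-mCherry or anti-Hoxa3 antibody with an ordinary secondary won't see them.

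If the factors associate, I expect a clear 73 kDa band in the input and anti-Pu.1 lanes, with little or none in the IgG lane, across all three transfections. Recovering only a small fraction of the input is normal. That pattern would support association in a shared complex, though not necessarily direct contact.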